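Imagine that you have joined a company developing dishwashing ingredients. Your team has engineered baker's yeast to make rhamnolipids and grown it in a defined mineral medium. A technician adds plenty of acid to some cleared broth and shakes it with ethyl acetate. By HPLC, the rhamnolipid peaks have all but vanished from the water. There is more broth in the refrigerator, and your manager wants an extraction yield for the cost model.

Answer "nearly 100%" and you could overstate the yield twofold or worse. You know that the product left the water, but it has two places to go. One is the solvent. The other is an interphase, a layer at the boundary that can survive centrifugation. We think proteins and peptides gather there and trap rhamnolipid. Too little acid favors this layer, and so does too much. Your most important decision is therefore the pH.

Here is what you do. Stay with minimal medium, because rich media supply peptides that pH adjustment may not overcome. Set aside some cell-free broth for analysis. Bring your working sample to pH 3.0 with HCl, and if you go past it, come back with NaOH before the solvent goes in. Add one part ethyl acetate to five parts broth, and shake at about 250 rpm for half an hour at room temperature.

Centrifuge, and look at the boundary. Write down both liquid volumes, since water dissolves some of your solvent. Draw off the clear top layer and save any interphase. You could wash that with fresh solvent, although this remedy is untested. Another extraction of the exhausted water will get you next to nothing.

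Now run HPLC on the original broth, the final water and the solvent. Multiply each concentration by its volume, and call the masses S, A and O. Your manager needs O/S. Subtract that from removal, (S − A)/S, and you have an estimate of the trapped fraction. For supporting evidence, assay protein in the water before and after, as larger interphases tend to remove more.

Finally, pH 3 is a rough optimum from a single bacterial system, and you have yeast. Carry triplicates through these steps at pH 2, 3, 4 and 5. Adopt the condition that puts the most product in the solvent with the sharpest boundary.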